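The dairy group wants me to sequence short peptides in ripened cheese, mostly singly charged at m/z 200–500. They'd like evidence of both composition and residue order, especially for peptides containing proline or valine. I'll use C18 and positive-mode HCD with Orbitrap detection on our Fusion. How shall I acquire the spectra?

These two kinds of evidence lie at opposite ends of the spectrum. Setting an instrument to accommodate one end can quietly starve the other.

Opening at 50 would capture the immonium ions at 70 and 72, but might suppress sequence ions above 250. I'd know which residues were present and lose their order.

On this model, fragments heavier than some five times the first mass can register poorly, probably because too few get through. That isn't everyone's experience, so I'll first run a dipeptide, a tripeptide and a tetrapeptide from 50, 70, 85 and 100, with all else equal. If the larger sequence ions strengthen in absolute terms, the main scan will begin near 85, reaching about 425. I'll collect the immonium ions separately from 50.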